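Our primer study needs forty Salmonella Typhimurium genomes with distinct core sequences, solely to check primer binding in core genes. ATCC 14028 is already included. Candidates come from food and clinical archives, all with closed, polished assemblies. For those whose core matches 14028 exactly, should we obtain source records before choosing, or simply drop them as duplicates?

Reviewer's comment: Assembly errors might ordinarily blur such comparisons, but these genomes are finished to a suitable standard. Discarding isolates because they match a control does resemble a known mistake. Descendants of 14028 circulate outside laboratories with unchanged core genomes, so treating every match as a contaminant can erase real cases and conceal food sources.

That harm requires a conclusion about origin or occurrence, and you are drawing neither. Some of your duplicates may well be true field isolates, but an identical core sequence offers identical primer sites wherever it was collected. Source records could not change the selection. Take the second option: keep 14028 as the representative, drop its exact matches, and fill the other thirty-nine places with distinct sequences.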